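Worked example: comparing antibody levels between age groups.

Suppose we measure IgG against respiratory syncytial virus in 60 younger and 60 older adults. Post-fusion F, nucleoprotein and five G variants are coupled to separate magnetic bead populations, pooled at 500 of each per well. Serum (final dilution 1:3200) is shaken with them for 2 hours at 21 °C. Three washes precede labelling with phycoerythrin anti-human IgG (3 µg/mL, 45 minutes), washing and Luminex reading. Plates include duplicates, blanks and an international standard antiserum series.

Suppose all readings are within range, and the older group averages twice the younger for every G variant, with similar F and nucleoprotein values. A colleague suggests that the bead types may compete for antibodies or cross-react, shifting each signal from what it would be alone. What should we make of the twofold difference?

Each bead population captures antibody from the surrounding liquid, and the instrument reports the label on each population separately. One bead type can lower another's signal only by removing an appreciable share of the antibodies that both recognise. Five hundred microscopic beads offer very little surface, roughly a tenth of a square millimetre at most, so they generally sample the serum without exhausting it.

F, nucleoprotein and G are unrelated proteins and draw on largely separate antibodies. The G variants do share epitopes, so some competition among them is conceivable. To create the age difference, however, it would have to remove far more of the shared antibody from younger sera than from older sera. Both groups meet the same bead mixture at the same dilution, and so does the standard. Any modest depletion should lower their signals by similar proportions, leaving the ratio nearly intact.

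Cross-reactivity is a property of the antibody. One that recognises several G variants would bind each of them in separate wells too, so pooling does not add that signal. It simply means that the five results may partly reflect the same antibodies.

We should therefore accept the difference as measured. The older adults in this sample have, on average, about twice as much G-binding IgG across the variants tested, while their levels against post-fusion F and nucleoprotein are similar to those of the younger adults.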